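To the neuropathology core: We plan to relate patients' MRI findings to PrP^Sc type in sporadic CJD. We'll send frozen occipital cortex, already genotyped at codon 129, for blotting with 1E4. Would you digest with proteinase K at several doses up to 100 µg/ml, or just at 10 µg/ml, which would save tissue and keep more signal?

Please choose the series. With one dose, each type would rest on a band's size alone, in a digest full of related fragments. Whenever two relatives are equally long, either can be taken for the other. Plant geneticists meet this when a PCR product from a duplicate locus matches the intact gene's size, and they score an allele that the plant doesn't have.

Your ambiguous size is 19 kDa, the mark of type 2. One might expect gentle digestion only to leave longer pieces, but at 5–10 µg/ml, 1E4 can show 19 kDa in type 1 brain, probably because it prefers a short fragment that more enzyme destroys. Protease-sensitive abnormal PrP can look similar. How often is unknown, but you could attribute type 1 scans to type 2.

We'll use 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, with both reference types, non-CJD brain and a parallel 3F4 blot. We'll read the band that persists above 25 µg/ml, where the controls are correct. If 19 kDa yields to 21, that supports type 1. If it lasts and appears with 3F4, that supports type 2.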